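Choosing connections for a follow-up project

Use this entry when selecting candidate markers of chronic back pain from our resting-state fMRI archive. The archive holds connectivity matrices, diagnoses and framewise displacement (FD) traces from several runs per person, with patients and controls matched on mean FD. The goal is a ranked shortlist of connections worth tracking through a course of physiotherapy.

1. Compute FD magnitude, spread, skewness, gamma parameters, wavelet frequency balance and Hurst indices, because matched means can hide different movement patterns.
2. Average across runs, standardize across people and extract principal components, because the features overlap.
3. Covary about five components, so movement style is less likely to decide the shortlist.
4. Test whether the features predict component-adjusted connectivity, using partial least squares with permutations. Add components until they do not, since five may be insufficient.
5. Rank the adjusted group effects alongside mean-only results, because adjustment can also remove real differences.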